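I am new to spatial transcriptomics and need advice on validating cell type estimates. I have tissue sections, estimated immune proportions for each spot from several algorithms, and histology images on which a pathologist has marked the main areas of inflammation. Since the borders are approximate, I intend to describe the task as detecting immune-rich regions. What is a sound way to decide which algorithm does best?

That description allows for rough borders, but it still assumes that every immune-rich region was marked. Entire dense infiltrates can be absent from the markings, and an algorithm that detects them can then rank below one that does not.

Plan a second reading before you rank anything. Assemble three groups of spot-sized image crops. The first holds unmarked spots that any algorithm places more than 1.5 interquartile ranges above the slide's upper quartile. The second holds just as many randomly chosen other spots, and the third holds marked spots. Include slides with no markings.

Shuffle the crops and have another pathologist score infiltration on a three-point scale, blind to group and estimate. If the first group exceeds the second in a one-sided rank-sum test and resembles the third, the markings are probably incomplete. If it resembles the second, suspect the algorithms.

With the positive grade set in advance, compare rankings before correction, after correcting the reviewed spots, and after removing the disputed ones. Name a winner only if the ranking holds throughout.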